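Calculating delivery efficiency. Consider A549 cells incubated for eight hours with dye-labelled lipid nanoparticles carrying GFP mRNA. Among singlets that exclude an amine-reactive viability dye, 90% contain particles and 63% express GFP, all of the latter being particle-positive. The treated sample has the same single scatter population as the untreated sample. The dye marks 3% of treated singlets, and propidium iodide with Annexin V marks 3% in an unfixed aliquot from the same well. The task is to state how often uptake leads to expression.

The calculation requires a denominator made up of healthy cells. That requirement can fail when lipid nanoparticles generate a damaged population with low forward scatter, whose members contain particles but express almost nothing. An amine-reactive dye may remove only some of them, and the remainder then resemble living cells in which delivery has stalled.

In this example, treatment has produced no second scatter population, and the dye agrees with propidium iodide and Annexin V on the treated cells themselves. The ordinary live gate is therefore adequate, and no correction is needed.

Set the particle and GFP thresholds with the usual negative and single-colour controls. Then divide the double-positive fraction by the particle-positive fraction, which gives 0.63/0.90 = 0.70. Thus 70% of live cells with particle signal have detectable reporter at eight hours. Report this value together with uptake, viability, dose and time.

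The other 30% can reasonably be investigated for delayed expression or inefficient endosomal escape. A single time point cannot distinguish these explanations, so a time course is the natural next experiment.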